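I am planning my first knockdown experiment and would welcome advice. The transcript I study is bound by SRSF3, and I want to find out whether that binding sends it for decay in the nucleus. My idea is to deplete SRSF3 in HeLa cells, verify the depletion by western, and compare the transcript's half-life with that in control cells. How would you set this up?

Order antibodies to RBM7, ZCCHC8 and MTR4 before you start. These proteins form NEXT, which brings RNAs to the nuclear exosome, and they decline when HeLa cells lose SRSF3. A longer half-life might thus reflect a shortage of decay machinery, even for a bound transcript. Probe every sample for all three, along with SRSF3, RRP40 and a loading control, and estimate what remains from dilutions of control lysate. Should NEXT decline, report that alongside the half-life and state that the stabilization may be partly or wholly indirect.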